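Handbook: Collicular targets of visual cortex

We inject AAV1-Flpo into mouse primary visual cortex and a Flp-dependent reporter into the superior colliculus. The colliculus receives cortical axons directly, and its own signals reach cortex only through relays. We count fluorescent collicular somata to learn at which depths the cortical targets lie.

We normally read labeled cells as recipients, which can mislead when their axons carry AAV1 backward from the injection site.

1. Check the wiring. Reciprocal circuits require comparison with terminal and retrograde tracer distributions, although rat pallidostriatal labeling appears mainly transsynaptic. Collicular axons do not reach cortex, so skip that comparison.
2. Inspect injection spread and a reporter-only control, because results vary between labs.
3. Count somata by depth as usual. Call them putative recipients, since proving individual connections requires recording.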